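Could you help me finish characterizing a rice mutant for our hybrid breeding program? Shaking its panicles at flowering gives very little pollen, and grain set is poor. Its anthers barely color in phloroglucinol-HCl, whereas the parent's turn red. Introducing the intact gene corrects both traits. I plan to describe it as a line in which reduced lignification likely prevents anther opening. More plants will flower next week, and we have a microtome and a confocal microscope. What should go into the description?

Leave out the claim about opening, even with "likely", until you have seen whether the anthers open and what they hold. Phloroglucinol chiefly detects coniferaldehyde residues. Anthers can lose almost all that color, remain lignified and split on schedule, yet shed little because the pollen has died. Your rescue cannot separate these explanations, since one gene may affect walls and pollen independently.

Use at least three plants each of mutant and parent. The first two steps matter most.

1. Section anthers from shortly before flowering through spikelet opening, and stain with toluidine blue. Compare when the septum and stomium break, using the parent as your clock. Follow the contents too, because pollen can look plentiful early and disappear later.

2. Put whole anthers in Alexander stain. Grains with cytoplasm turn purple, and aborted ones remain as collapsed green walls. Pollen shaken from panicles cannot tell you what stayed behind.

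3. Stain surviving grains with DAPI, looking for the three nuclei of mature rice pollen, and test germination in vitro immediately after collection.

4. Clear anthers and image the endothecium at 405 nm excitation and 420–530 nm emission, keeping settings identical. Retained signal suggests altered composition, while loss of both signal and stain supports reduced deposition. Other phenolics in grass walls also fluoresce, and proof of a compositional change needs chemical analysis.

5. Pollinate emasculated mutant spikelets with parental pollen. Failure to set grain, when control crosses succeed, indicates a female defect too. Then cross heterozygotes with the parent in both directions. Fewer than 50% heterozygous offspring points to a gametophytic effect.

If anthers stay shut or open late with pollen inside, report defective dehiscence. If they open normally around collapsed grains, report pollen abortion and list the staining separately. Evidence on how often the stain misleads is thin, so let next week's anthers decide.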